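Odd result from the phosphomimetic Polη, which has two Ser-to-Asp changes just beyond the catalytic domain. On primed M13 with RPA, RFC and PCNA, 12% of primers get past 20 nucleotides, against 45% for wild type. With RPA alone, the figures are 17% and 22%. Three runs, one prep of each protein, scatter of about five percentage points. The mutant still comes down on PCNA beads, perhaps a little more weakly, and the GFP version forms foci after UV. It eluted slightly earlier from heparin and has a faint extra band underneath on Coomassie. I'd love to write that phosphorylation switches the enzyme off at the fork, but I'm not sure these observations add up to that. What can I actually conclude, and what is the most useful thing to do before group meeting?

You can conclude that this mutant prep retains basal activity but shows no detectable stimulation by RFC and PCNA. Wild type doubles, whereas 17% versus 12% is within your scatter, so you cannot claim inhibition. Nor is the enzyme switched off, and aspartate may not mimic phosphate faithfully.

My best bet is that the substitutions disturb the internal PIP motifs just beyond the catalytic domain, PIP1 and PIP3. Either supports stimulation, so both would probably have to be affected. The separate C-terminal PIP and ubiquitin-binding domain could still support bead binding and foci. Even a real decrease would fit, since without both internal motifs, loaded PCNA can inhibit Polη, probably by obstructing the primer end. The main alternative is a poor prep, since the extra band could be a C-terminal truncation, although a faint band is unlikely to explain the whole effect. Earlier heparin elution fits the added negative charge.

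Before group meeting, titrate both proteins at 0.5, 1, 2 and 4 times your usual concentration, with and without PCNA, keeping RPA, RFC, ATP and buffer constant. Your current comparison changes RFC too, and RFC can compete for primer ends. Failure to be stimulated at matched basal activity supports a specific defect. Add a lane mixing both proteins to check for an inhibitor.

For the slide, write “Phosphomimetic Polη shows reduced PCNA stimulation in vitro (one prep).” Before publishing, make a second prep and the double alanine mutant, which helps separate added charge from loss of the serines. Check whether a PIP1 PIP3 double mutant behaves like your phosphomimetic too.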